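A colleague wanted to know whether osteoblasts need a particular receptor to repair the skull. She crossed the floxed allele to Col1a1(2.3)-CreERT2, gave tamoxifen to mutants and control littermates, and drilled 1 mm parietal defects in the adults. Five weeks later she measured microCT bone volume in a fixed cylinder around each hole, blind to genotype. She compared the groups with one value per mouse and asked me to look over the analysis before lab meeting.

Her analysis is appropriate. Pooled microCT can miss a knockout effect when the driver reaches only part of the repair. SMA-CreERT2, for example, barely targets the dural surface, where roughly 60% of new bone forms, so it calls for tracing outer, edge and dural bone separately. She used Col1a1(2.3)-CreERT2, however, which acts in osteoblasts at all three sites. No large untargeted compartment is left to dilute a loss. She should keep microCT bone volume as her primary outcome and report the genotype difference with its confidence interval.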